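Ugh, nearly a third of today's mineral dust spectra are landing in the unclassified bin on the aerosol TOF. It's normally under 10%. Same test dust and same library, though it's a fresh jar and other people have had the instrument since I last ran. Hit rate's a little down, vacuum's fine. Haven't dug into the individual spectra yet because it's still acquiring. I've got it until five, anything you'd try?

My best bet is that the mass calibration has shifted, perhaps because someone changed the voltages or moved the ionisation laser. A small shift can push good spectra outside the library's tolerance, and a laser change would also explain the lower hit rate.

Leave it acquiring and compare about 20 unclassified spectra with your last good run, using the live display or a copy of a finished file. If you can't, it's worth a ten-minute pause. Then go by what you see:

1. If familiar peaks are displaced, recalibrate. Use sodium at 23, aluminium at 27, potassium at 39 and iron at 56, and check negative ions separately if you record them. Make sure the right calibration file and classifier settings are loaded. Provided you're saving raw spectra, you can fix this after five.
2. If peaks are weak, broad or missing, check laser pulse energy, timing and detector voltage against your last settings, then check alignment with your usual test particles. Flat-topped peaks mean too much gain or energy. Fix these now, because reprocessing won't recover them.
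3. If strong, unfamiliar peaks appear, such as carbon clusters or unexpected salts, suspect carryover or room air leaking in. Run filtered air through the empty disperser and line for five minutes. Counts should fall to almost nothing, so if they don't, clean the disperser, swap the tubing and check the fittings.
4. If they look like good mineral spectra with different peak ratios, suspect the new jar. Compare lot numbers and size distributions, and mix it well, since powders segregate. Ten minutes on the old jar, if there's any left, is the cleanest test.

Message the previous users while you look, as they may remember what they changed. Save the current settings before touching anything, and start a new file after each adjustment.

If it's still unexplained by four, restore your last good settings and spend the final hour on a blank, a calibration standard and your most important sample. Don't just drop the unclassified third, because the losses may favour particular minerals and skew your proportions.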